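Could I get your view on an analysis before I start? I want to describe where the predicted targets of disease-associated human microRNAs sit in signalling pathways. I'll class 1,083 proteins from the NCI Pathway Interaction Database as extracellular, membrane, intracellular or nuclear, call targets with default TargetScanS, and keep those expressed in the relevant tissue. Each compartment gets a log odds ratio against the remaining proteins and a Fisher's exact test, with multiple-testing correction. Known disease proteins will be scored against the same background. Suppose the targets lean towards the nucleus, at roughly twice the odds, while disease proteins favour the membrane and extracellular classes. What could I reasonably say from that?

My first thought is whether another predictor would give another answer. Lists differ considerably, but swapping individual genes matters only if the swaps track compartment. Erasing twofold odds would take a strong systematic bias, so poor overlap alone doesn't worry me.

What else does TargetScanS select for? Conserved seed matches favour long, conserved 3′ UTRs, which transcriptional regulators often have. That could account for much of the lean, but it is also part of how microRNA targeting works. It limits the explanation while leaving the description intact.

The expression filter also does a second job, favouring broadly expressed proteins over tissue-restricted ligands and receptors. If, illustratively, 80% of nuclear proteins passed against 65% of the others, I'd gain roughly 1.2-fold, well short of two. Filtering the background identically would remove that contribution.

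I would say that, within this curated signalling set, predicted targets of disease-associated microRNAs have about twice the odds of being nuclear, while known disease proteins favour the membrane and extracellular classes. That suggests they occupy different pathway levels. I wouldn't call the preference specific to disease microRNAs without comparing other microRNAs, or treat it as demonstrated regulation.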